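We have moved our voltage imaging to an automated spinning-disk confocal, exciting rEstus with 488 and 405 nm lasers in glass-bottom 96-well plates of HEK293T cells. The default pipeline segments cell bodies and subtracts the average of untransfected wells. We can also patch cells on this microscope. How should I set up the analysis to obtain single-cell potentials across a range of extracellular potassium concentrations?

Segment the plasma membrane at 488 nm and use only those pixels for both background-corrected intensities, excluding segments beside 405 nm puncta. Calibrate on this microscope with the same masking rule.

A confocal slice still contains organelles, whose voltage-insensitive sensor can be dark under blue excitation but bright under violet. Cell-body ratios therefore err toward depolarization, differently in every cell. Your blank wells account for autofluorescence but leave that signal untouched.

Support comes from qualitative widefield observations, so check whether expanding your masks inward lowers the ratio.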